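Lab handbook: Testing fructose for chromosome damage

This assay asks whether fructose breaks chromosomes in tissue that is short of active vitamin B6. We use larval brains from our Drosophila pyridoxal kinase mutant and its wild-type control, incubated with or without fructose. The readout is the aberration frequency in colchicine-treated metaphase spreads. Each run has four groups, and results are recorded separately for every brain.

1. Check arrest before collecting data. Run the four groups through steps 4 and 5 in saline with serum, but fix them for tubulin immunostaining instead of spreading. Divide mitotic cells with spindles by all mitotic cells, and look for anaphases. In 1% glucose, some two fifths of mutant mitoses resist colchicine while controls arrest, so a shared protocol cannot guarantee equal arrest. This is established for only one allele with glucose, and fructose needs its own check.

2. Choose the medium accordingly. If spindles disappear, use plain 0.7% NaCl with 10% fetal bovine serum. If they survive, repeat with 1.7 mM tyrosine and adopt it if it helps. With glucose, it removes about half the resistance. Do not substitute pyridoxal phosphate, which aids arrest but suppresses breakage.

3. When using tyrosine, dissolve 0.31 mg/mL directly in warm saline, because it is poorly soluble. Cool before adding serum. Give it to all four groups from the start so that their media remain comparable.

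4. Incubate brains in 2 mL for four hours at 25°C, so that all have the same exposure time.

5. At 2.5 hours, add colchicine to 10 µM in the same dish. Keep this dose and timing, since stronger or longer treatment is untested.

6. At four hours, apply hypotonic treatment to spread the chromosomes, then fix and squash.

7. Aim for 800 metaphases from at least eight brains per group, because control breaks are rare. Calculate 100 × aberrations / metaphases per brain. If shattering prevents counting, report the percentage of cells with aberrations in every group.

8. If you adopted tyrosine, also score fructose-treated mutants without it. This checks that the additive leaves breakage unchanged.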